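Dear student,

How do we know that a label is still where we put it? People who follow injected cells by PET load them with radioactive metal. When cells die, the metal escapes and accumulates in the skeleton, so the scan suggests that far more cells have settled there than really have.

Botanists meet something similar with a red reporter protein meant to stay inside the root cells that make it. A fraction passes next door, creating a halo easily mistaken for weak gene activity. Both detectors faithfully find the label, although it has left what it was supposed to represent.

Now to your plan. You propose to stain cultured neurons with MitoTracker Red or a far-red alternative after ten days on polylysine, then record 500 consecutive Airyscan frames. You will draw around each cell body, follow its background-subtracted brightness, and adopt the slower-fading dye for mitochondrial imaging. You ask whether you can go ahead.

Your mitochondria could lose label as those dying cells do. Under sustained light, dyes such as MitoTracker Red can pass into the endoplasmic reticulum and keep fluorescing, making a halo of your own inside the outline. Total brightness would then flatter the leakier dye, perhaps even increasing early on. I can't say how much this happens in neurons, so check line profiles in a few expressing a reticulum marker.

Please amend the analysis before starting. Threshold mitochondria in every frame, since they move, and plot their retention beside the cell-body curve. If the masks begin to include reticulum, stop the curve there or segment an independent mitochondrial marker. Choose by frames to 20% mitochondrial loss, and bring me separate plots of off-target signal and mitochondrial width.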